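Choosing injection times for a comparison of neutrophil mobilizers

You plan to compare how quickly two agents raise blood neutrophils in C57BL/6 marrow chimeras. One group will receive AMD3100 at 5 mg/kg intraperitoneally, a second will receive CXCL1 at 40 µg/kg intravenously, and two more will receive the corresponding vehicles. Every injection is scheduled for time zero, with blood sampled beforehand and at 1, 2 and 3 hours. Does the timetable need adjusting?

These time courses arise as neutrophils enter the blood, either when AMD3100 blocks the CXCR4 signal that retains them or when CXCL1 stimulates CXCR2. Each curve reflects whatever was injected into that group.

Scheduling becomes a safety matter when one animal receives both drugs. Simultaneous injection rapidly kills chimeras of this kind, including wild-type controls, albeit with some disagreement between laboratories. A combination group would therefore call for AMD3100 first and CXCL1 20 minutes later, a sequence that causes no obvious illness, confirmed locally in a few closely observed mice.

In your design, each mouse receives one agent or its vehicle. The drugs share a time on the worksheet but never share an animal, so delaying the CXCL1 group would protect nothing.

Randomize the mice, interleave the groups so that time of day affects them equally, and time each bleed from that animal's own injection. Compare each drug with its route-matched vehicle and monitor the animals as usual. Keep every injection at time zero.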